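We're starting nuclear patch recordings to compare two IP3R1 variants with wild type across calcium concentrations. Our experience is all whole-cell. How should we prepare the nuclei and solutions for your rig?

I'd express each construct stably in IP3R-null DT40 or HEK cells and record on-nucleus, starting with wild type.

1. Dounce gently on ice in 150 mM KCl, 250 mM sucrose, 10 mM Tris (pH 7.5) and protease inhibitors. Check lysis with trypan blue and prepare fresh every two hours.
2. Bathe nuclei in 140 mM KCl, 10 mM HEPES and 0.5 mM BAPTA (pH 7.3, 100 nM free calcium).
3. The pipette faces the cytosolic side, so add 1 µM IP3 and 100 µM Na-ATP there, without magnesium. Saturating free ATP can hide defects in calcium inhibition, so keep 5 mM as a second condition. Span 0.05 to 300 µM free calcium, electrode-checked at each ATP level, substituting HEDTA above 1 µM and NTA at the top. Confirm differences at 10 µM IP3.
4. Approach smooth nuclei with 10 to 20 MΩ pipettes and minimal suction, without breaking in.

Interleave genotypes daily, and expect many empty patches.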